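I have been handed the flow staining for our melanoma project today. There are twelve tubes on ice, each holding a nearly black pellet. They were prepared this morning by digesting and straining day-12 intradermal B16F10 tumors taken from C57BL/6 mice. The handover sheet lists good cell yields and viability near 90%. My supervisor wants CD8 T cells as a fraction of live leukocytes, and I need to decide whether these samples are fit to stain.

Does the color give me any reason to stop? It would if I were harvesting dishes for implantation. In that setting, a black B16F10 pellet suggests that the culture became crowded and dendritic and will establish tumors poorly, so I would thaw again however good the viability looked.

These pellets came directly out of tumors this morning. B16F10 tumors are normally dark, and their pigment comes down with the digest. There is no overgrown culture in these tubes, and nothing in them has to start another tumor. Yield and viability are the appropriate grounds for accepting them, and both are adequate.

I will therefore stain all twelve by our normal procedure. I will refilter any clumpy samples, apply the viability dye, block Fc receptors, and add antibodies against CD45, CD3 and CD8. The unstained digest and single-color controls will run alongside as always. After gating on single, live, CD45-positive cells, I will report the fraction positive for both CD3 and CD8 for each mouse.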